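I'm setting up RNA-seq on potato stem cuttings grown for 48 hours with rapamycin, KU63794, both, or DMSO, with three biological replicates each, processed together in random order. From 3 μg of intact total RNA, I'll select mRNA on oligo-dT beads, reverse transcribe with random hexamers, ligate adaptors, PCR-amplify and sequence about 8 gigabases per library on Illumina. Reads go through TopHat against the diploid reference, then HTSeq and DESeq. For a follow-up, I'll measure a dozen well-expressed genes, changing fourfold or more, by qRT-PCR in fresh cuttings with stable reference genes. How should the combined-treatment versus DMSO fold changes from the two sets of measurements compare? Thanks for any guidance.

Let's write down what each method measures: the abundance of one gene in the combined treatment divided by its abundance in DMSO. Anything that multiplies both by the same factor cancels.

We might worry that library preparation distorts the counts. Oligo-dT selection, hexamer priming and PCR all favour some sequences over others, but a gene has the same sequence in both groups. To invent a fourfold change, the bias would have to differ fourfold between treatments, consistently across replicates. With 3 μg of intact RNA, we should have complex libraries needing modest amplification, and processing them together in random order keeps handling from tracking treatment. Any residual bias should be far smaller than our effects.

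What about mapping? If our cultivar is tetraploid, some divergent alleles will align poorly to the diploid reference, and HTSeq will discard ambiguous reads from close paralogues. Again, we lose about the same fraction in both groups. We could get a mismatch if the drugs regulate one copy differently and our primers detect a different set of copies, but that would affect an occasional gene. Gene-specific primers in regions conserved among alleles keep that risk small.

We also chose these genes for their large changes, so some estimates will have been helped by chance and will shrink in fresh cuttings. With about 8 gigabases per library and well-expressed genes, counting noise is slight, and the shrinkage should be modest beside a change of two or more log2 units.

So we expect close agreement. All or nearly all twelve genes should move in the same direction by similar amounts, and log2 fold changes plotted against each other should be strongly correlated and lie near the diagonal. As a rough guide, most should agree within twofold, with larger numerical gaps where a transcript is nearly absent in one condition.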